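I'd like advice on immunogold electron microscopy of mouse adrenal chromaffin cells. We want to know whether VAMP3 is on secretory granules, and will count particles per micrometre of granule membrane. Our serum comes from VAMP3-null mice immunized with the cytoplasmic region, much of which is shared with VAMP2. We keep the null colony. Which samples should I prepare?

Prepare wild-type and VAMP3-null chromaffin cells for identical labeling, plus lysates of both. Blot these beside VAMP3-rich tissue and purified standards to measure each family member and confirm that the paralogs are unchanged.

If VAMP3 is scarce, granule gold could mostly represent VAMP2. Knockout-raised serum can bind a paralog its donor makes. That is established for GGA proteins on blots, and your null sections will test this serum in immunogold.

Attribute the particles to VAMP3 only if granule labeling disappears in null cells that retain the other VAMPs.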